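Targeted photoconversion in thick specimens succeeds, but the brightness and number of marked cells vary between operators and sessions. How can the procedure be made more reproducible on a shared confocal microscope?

Standardise the light dose at the specimen, since the same laser percentage delivers different power on different days. After warm-up, measure 405 nm power at the objective and adjust to an agreed value. Save a preset fixing the objective, zoom, pixel size, dwell time, iterations and ROI size, since these also affect dose.

Choose that dose from a series on spare specimens, taking the lowest that reliably marks the target. Keep depth, orientation, mounting and starting green brightness within set limits.

Have everyone take identical before and after z-stacks, recording the target's red signal relative to its initial green and the number of marked cells. Agree on pass criteria beforehand.

If results still vary, have two operators convert in one session. Differences between them suggest focusing or mounting, while agreement points to instrument drift or specimen batches.

If 405 nm keeps marking cells above and below shallow Dendra2 targets, try primed conversion. Scanning weak 473 nm and strong 635 nm light together at about NA 1.3 concentrates conversion at the focus.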